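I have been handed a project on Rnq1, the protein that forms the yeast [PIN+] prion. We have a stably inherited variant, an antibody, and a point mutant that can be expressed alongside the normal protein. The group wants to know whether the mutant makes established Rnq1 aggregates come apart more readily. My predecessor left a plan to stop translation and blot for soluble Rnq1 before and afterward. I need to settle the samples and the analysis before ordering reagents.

The stability of this variant catches my attention. If it is slowly fragmented, its aggregates may capture monomer faster than they release it, and blocking translation will not stop that capture. Soluble Rnq1 would then fall in the control, and a mutant that enhances disassembly might merely hold it level. Waiting for a brighter band would miss the effect.

The support for this reasoning comes from one Sup35 mutant across several variants and a kinetic model, so I must establish Rnq1's own baseline and Hsp104 dependence.

1. I will pilot the wild type, starting at about 100 minutes, to see whether soluble Rnq1 falls. I will also check that 2% SDS at 53°C leaves its polymers intact.
2. I will prepare strains with the same variant and matched total expression, carrying either two wild-type copies or one wild-type and one mutant copy.
3. I will sample at least five log-phase cultures per strain, then split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104.
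4. I will sample again at the chosen time, measuring soluble protein by gel entry after the SDS incubation and total protein after boiling.
5. I will calculate R = soluble after / soluble before for each culture and treatment.
6. I will check on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger when guanidine is included.

My conclusion rests on two statistically supported differences. The mutant's R must exceed the wild-type R, even if it never exceeds 1. Guanidine must also lower the mutant's R and restore the decline, which argues against protein that simply cannot join aggregates. Wild type with guanidine will show the inhibitor's general effect.

I will not require prion loss, and I will raise the mutant-to-wild-type ratio before accepting a negative. Even a positive will establish neither a release rate nor net clearance.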